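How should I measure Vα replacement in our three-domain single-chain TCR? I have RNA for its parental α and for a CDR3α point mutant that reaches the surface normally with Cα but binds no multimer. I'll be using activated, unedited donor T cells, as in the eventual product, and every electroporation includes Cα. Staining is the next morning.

You might fear that the mutation wrecks folding, but normal surface expression argues against that.

Adding a potential partner and watching for pairing can overstate the risk if its natural rivals are absent, because even a poor match then wins. In TCR-negative cells, nearly any lone α rescues these receptors for that reason. Your donor cells, however, make their own β chains, and you supply Cα, so any signal has already faced the relevant competition.

Simply electroporate the mutant and Cα with and without parental α, and stain with cognate multimer. The sample without added α is your background. Binding reproducibly above it shows that the intact Vα has replaced the silenced one, and you can count it as real mispairing.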